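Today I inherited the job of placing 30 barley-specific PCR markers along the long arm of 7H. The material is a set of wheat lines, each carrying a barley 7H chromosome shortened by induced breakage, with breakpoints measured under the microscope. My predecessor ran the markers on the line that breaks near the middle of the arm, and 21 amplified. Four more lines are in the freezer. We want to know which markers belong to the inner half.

Those bands only tell me that the sequence is somewhere in the plant. A distal fragment surviving elsewhere would amplify too, however often I repeated the PCR. Wheat 1AL6 retains distal markers despite its nominal breakpoint, though I don't know whether this line does. I will score all five lines, adding several well-spaced distal markers, and sort them by breakpoint. Anything missing from a longer arm must be missing from every shorter one. If a line reproducibly breaks that order for several markers, I will discard its boundary and assign bins from the others.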